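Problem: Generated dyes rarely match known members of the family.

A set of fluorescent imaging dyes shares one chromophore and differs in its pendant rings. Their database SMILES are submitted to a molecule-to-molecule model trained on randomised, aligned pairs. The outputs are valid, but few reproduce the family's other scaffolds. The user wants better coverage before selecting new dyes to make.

Likely cause: Such models seem to copy a string's beginning and vary its end. Database strings often begin in a pendant group, leaving the chromophore open to edits.

Remedy: Generate many atom orderings per dye and submit one that writes out the chromophore first, or finishes it earliest. Starting on one of its atoms is not enough. Evidence is limited, so check on several dyes that chromophore retention and scaffold recovery both increase at an equal sampling budget. This remedy does not suit models trained solely on canonical SMILES.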